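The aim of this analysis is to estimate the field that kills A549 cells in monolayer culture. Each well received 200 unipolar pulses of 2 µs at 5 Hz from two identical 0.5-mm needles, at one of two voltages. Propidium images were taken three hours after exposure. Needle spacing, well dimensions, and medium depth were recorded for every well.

We will match the lesion borders directly to a standard uniform-medium simulation. That approach can fail when lethal trains use pulses of about 100 µs or longer, because gas on a thin cathode distorts the field and calls for a wider electrode. Our pulses last 2 µs, within the range where matching thin needles are suitable. The three-hour images also allow for resealing while avoiding the overnight detachment and repopulation that can inflate thresholds. The existing data will therefore be used without correction.

The recorded geometry will be solved at 1 V to obtain e(r), the field per volt 5 µm above the floor. We will measure r from the anode center to the border, perpendicular to the interelectrode line, and multiply e(r) by the applied voltage. Estimates will apply only to these monolayers and this pulse schedule.

Because results vary between laboratories, we will verify that both voltages yield the same threshold. Spare wells will serve to confirm the staining window, and a thermochromic sheet will be used to check heating.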